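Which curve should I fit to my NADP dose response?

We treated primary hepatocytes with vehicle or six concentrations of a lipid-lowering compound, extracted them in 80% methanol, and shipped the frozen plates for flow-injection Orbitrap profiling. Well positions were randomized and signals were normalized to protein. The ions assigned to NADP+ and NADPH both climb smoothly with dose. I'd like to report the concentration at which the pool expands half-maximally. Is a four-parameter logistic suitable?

Best answer: Hold off on fitting, because the pool could actually be shrinking. These molecules break down and convert into each other in ordinary extracts. If your compound changes the extract's chemistry, say by depleting glutathione, losses and ion suppression can track dose too. Randomizing and normalizing won't remove that, and calibrating the old plates won't restore lost material. How often the sign flips is unknown, and this explanation is likely but unproven, so test your own system.

1. Look at nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions in your existing data. A conflicting pattern is a warning, but a consistent one doesn't settle it.

2. Plate about five new replicates per dose, including vehicle, with parallel protein wells.

3. Take the most care over extraction. Aspirate the medium and immediately add cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Leave it on ice for about three minutes, then add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. The acid halts enzymes but destroys NADPH if you linger. Spin cold and inject the same day.

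4. Use targeted LC-MS with a fresh calibration curve for each form, ideally adding isotope-labeled standards at extraction.

5. For spare vehicle and treated wells, spike NADP+ and NADPH separately into the solvent. Recovery is (spiked − unspiked) / amount added. Check for conversion into the other form, and require recovery differences between groups to be far smaller than your effect.

6. Plot (moles NADP+ + moles NADPH) / protein for every replicate, along with both individual forms, fold changes and confidence intervals. Fit these validated values, and disclose any conflict with the screen.

7. If the result is disputed, try the opposite perturbation of the compound's target. Where the pentose phosphate pathway is implicated, feed [1,2-13C]glucose overnight. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pathway flux relative to glycolysis. That speaks to NADPH production and does not measure the pool.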